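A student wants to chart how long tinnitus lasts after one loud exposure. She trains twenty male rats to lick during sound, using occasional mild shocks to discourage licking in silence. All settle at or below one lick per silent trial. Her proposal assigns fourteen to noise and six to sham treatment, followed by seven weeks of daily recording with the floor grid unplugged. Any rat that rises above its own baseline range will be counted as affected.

The unplugged grid is the key detail, because her baselines were recorded with punishment in force.

Question 1. What will the six shams probably do?

They will lick more in silence as their suppression weakens, and may cross the cutoff in the very first session. Her rule would then report tinnitus in animals that were never exposed.

Question 2. How should she run the seven weeks?

Every rat should stay on its pre-exposure current and schedule. A suitable schedule uses the lowest one-second shock that breaks spout contact, spares the first two seconds of silence, and punishes at most half of silent licks, up to two shocks per preceding frequency band and ten per session. She should check that shams remain within baseline and look for consistent elevation in weeks five through seven.

Question 3. Won't punishment erase the behavior she wants to measure?

It need not, because tinnitus-like licking can persist under mild, capped shock. The evidence is limited, however, and a rat that returns to baseline may have learned to treat its tinnitus as silence.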